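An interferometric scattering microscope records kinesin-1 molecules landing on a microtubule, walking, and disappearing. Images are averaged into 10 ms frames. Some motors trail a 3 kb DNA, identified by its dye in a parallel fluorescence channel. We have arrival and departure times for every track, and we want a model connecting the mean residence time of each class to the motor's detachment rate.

Begin with a bare motor whose tracks end at rate k, giving τ_bare = 1/k. DNA adds almost no drag, which suggests the same lifetime for both classes. However, disappearance requires diffusing away, and DNA slows diffusion roughly tenfold. Moving a distance x takes about x²/(2D), where D is the diffusion coefficient. For tens of nanometers this remains below a millisecond, so a lingering motor can rebind within one frame.

Let p be the probability that DNA converts an escape into such a return. With brief gaps and unchanged intrinsic detachment, tracks now end at rate k(1 − p). Hence τ_cargo = τ_bare/(1 − p), and the distribution stays exponential, concealing the mergers. Expect an increase of roughly a third to a half, although evidence is sparse and rebinding is inferred.

Fit the classes separately with a common minimum duration, bootstrap their ratio, and calculate p = 1 − τ_bare/τ_cargo. Check that speeds match, DNA alone does not stick, and shorter DNA reduces the ratio. This model excludes taut tethers, whose recoil reveals detachments as slips.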